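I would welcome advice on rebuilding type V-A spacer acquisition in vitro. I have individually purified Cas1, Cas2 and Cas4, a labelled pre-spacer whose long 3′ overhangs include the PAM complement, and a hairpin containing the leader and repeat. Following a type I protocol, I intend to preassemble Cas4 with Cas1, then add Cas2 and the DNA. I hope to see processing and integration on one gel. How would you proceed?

What stands out is that your separately purified Cas4 would meet Cas1 before it meets the DNA. That suits some type I enzymes, but type V-A Cas1 can abolish Cas4 cleavage, whether by binding the nuclease or shielding its substrate. You would probably see no integration.

Drop the preassembly, unless you can replace it with a co-expressed, co-purified complex. In magnesium buffer containing 1 mM DTT, expose 10 nM pre-spacer to approximately 5 µM Cas4 on its own at 18 °C for half an hour. Nanomolar amounts are unlikely to suffice, while overdigestion destroys the substrate, so use a titration and time course to find a lasting shortened band. Next bring in 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for half an hour at 30 °C. Quench with EDTA and proteinase K.

The evidence covers just one system, so include all-at-once and Cas4-free lanes. A pre-trimmed substrate checks the integrase, and a catalytic Cas4 mutant checks for contaminating nucleases. Do not assume that manganese or 37 °C would rescue simultaneous mixing.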